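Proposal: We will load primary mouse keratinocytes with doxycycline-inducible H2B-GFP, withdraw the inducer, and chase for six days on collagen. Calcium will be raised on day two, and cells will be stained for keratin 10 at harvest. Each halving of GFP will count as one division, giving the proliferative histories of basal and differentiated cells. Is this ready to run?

Review: The calculation assumes that a label is equally durable before and after a cell changes character. Cells that remodel themselves can also alter how quickly they discard proteins, and any such loss gets booked as dilution. If keratin 10-positive cells shed histone-bound GFP faster, you will credit them with divisions they never made, and perhaps report a proliferative burst before differentiation.

For keratinocytes this is only a suspicion. It comes from mouse B cells, where the Notch reporter H2B-Venus cannot be read by dilution alone: among cells with equal division counts, those nearer the plasma cell state are more often dim. Faster removal is unproven, since about half of marginal zone B cells begin dim despite high expression of the Notch target Hes1, and these seem readier to differentiate.

Please add a pilot. Inspect the starting histogram and, if it has two peaks, sort at the valley and culture each separately. Apply a far-red division dye, then compare GFP across keratin 10 levels within one dye peak. Convert fluorescence to divisions only if background-subtracted GFP halves per generation in both states, over the range predicted to stay above background.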